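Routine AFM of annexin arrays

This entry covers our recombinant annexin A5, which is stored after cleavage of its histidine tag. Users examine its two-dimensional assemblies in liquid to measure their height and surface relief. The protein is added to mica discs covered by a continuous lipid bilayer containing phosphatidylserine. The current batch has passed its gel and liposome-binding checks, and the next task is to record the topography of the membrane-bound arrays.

Most people would first add the cleaved protein in ordinary calcium buffer, and that is correct here. Keeping a cationic tether matters when direct adhesion to mica could flatten a protein sheet and hide its shape. This annexin sits on lipid, its natural binding partner, and never contacts the mica.

1. Scan the bilayer first, so that defects are not mistaken for protein features.

2. Exchange into 10 mM HEPES, 150 mM sodium chloride and 2 mm calcium chloride at pH 7.4, because lipid binding requires calcium.

3. Add protein gradually and rescan, leaving some uncovered membrane as a height reference.

4. Keep the sample wet and use low force, because drying and hard scanning damage the arrays.

5. Level each frame on uncovered lipid and take cross-sections. Subtract lipid height from array height so that the result describes the protein alone.

6. Report the values as topography on a supported bilayer, because a free membrane can bend more readily.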